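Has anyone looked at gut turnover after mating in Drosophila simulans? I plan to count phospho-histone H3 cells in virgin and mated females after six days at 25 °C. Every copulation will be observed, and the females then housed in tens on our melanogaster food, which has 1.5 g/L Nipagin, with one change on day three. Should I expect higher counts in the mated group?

Most people would ask whether your females will really have mated, but watching each pair covers that. I'd look at the fact that only one group will share its home with offspring. Extra inhabitants can change what grows on a substrate, so the animals without them may face a different microbial load. If your assay responds to microbes, the reference group is then no longer at rest.

Your mated vials will have larvae digging through the food, which probably holds surface growth in check, and your virgin vials won't. Any resulting stress would push virgin counts upward. Even if mating does stimulate division, you could see a tie and report a species difference that doesn't exist.

In melanogaster, virgin vials can develop slime on normally preserved food, raising gut renewal enough to obscure the effect of mating. For simulans that's a suspicion, which you can test by keeping a few vials of virgins on your schedule and inspecting them each day for a mucous sheen. If you find it, try 3 g/L Nipagin in both groups, with the same solvent and new food every day or two. The dose is borrowed from melanogaster experience, so make sure your flies survive and lay normally. Run the original conditions alongside. If slime is hiding a response, virgin counts should fall on the clean food and a gap should open.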